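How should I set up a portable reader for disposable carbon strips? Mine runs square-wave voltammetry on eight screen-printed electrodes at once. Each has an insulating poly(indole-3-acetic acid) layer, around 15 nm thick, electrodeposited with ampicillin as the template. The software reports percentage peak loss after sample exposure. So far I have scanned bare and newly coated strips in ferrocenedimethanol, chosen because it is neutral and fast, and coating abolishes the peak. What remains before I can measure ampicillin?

Revisit the probe before anything else. Whatever the waveform, peak loss reports binding only when the emptied layer still restricts the redox reaction. Removing template can turn your tight coating into a porous one about half as thick. Ferrocenedimethanol may hardly notice that remnant, occupied or empty.

Ferricyanide is a better starting point because it tends to remain hindered. Your polymer's carboxylates repel it, and it may need to approach the carbon more closely, though those explanations haven't been disentangled. Support for the ranking is narrow, so verify it on your strips as follows.

1. Assign imprinted and otherwise identical non-imprinted strips to each probe. Save their bare and coated peaks.
2. Try stirred 0.1 M NaOH for 30 minutes to remove template, checking that the strips tolerate it. Longer treatment or methanol can cost you binding.
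3. Measure the baseline, I₀. Use ferricyanide at 10 mM in pH 7.4 phosphate buffer, sweeping from +0.55 to −0.30 V versus Ag/AgCl, adjusted for your printed reference. Keep the square-wave settings constant.
4. Look for a peak that has reopened but is still distinctly smaller than bare. A full-sized one points to an unsuitable probe or film damage. If ferricyanide stays completely blocked, take other probes through the whole sequence.
5. Wash with a measured volume of water, expose to stirred ampicillin without probe until the response plateaus (roughly 30 minutes), wash the same way and measure I.
6. Compute S = (I₀ − I)/I₀. Keep the probe and preparation giving a large S well above the non-imprinted value.
7. Plot S against log concentration for both strip types, starting with 10–1000 nM. Nearly matching slopes suggest largely nonspecific uptake. Use each strip once, since re-extraction can make responses erratic.

Finally, run blanks, spiked samples and similar antibiotics such as cefalexin before trusting an unknown.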